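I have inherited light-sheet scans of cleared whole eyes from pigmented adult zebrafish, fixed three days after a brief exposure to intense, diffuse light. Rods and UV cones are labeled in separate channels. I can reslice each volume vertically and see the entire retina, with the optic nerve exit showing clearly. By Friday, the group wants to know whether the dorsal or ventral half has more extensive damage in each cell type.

I need a divider first. The nerve sits ventrally, so splitting there would call the central damage band dorsal and could reverse my rod result. I'll trace each slice's retinal arc from the ventral to the dorsal margin, call its length L, and divide at L/2. With lesion borders a and b measured from the ventral margin, ventral extent is max(0, min(b, L/2) − a) and dorsal extent is max(0, b − max(a, L/2)). I'll express both as percentages of L/2, separately for rods and UV cones, whose lesions may lean opposite ways.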